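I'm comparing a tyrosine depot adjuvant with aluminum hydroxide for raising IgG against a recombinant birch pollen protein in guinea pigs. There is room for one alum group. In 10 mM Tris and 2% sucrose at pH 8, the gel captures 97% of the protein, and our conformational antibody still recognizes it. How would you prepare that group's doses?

Use final concentrations of 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, counting the gel's volume. Your present buffer contains very few ions. Alum prepared that way can raise weak responses despite excellent binding, making tyrosine look better than it deserves. Confirm that the protein keeps its epitopes, does not precipitate and stays mostly bound in salt; 70–80% is acceptable. Support for this effect comes from a single antigen, so when animals are available, test both buffers and let antibody titers decide.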